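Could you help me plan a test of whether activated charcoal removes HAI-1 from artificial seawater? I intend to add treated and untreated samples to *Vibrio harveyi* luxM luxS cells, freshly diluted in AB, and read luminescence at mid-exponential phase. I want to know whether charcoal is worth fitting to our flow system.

Your wells contain no AI-2, so even untreated samples may look empty. In one such strain, HAI-1 alone produces around 0.1% of the light of equimolar AI-2, while roughly doubling the response to low AI-2. Because this varies among labs, first compare vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and both, reading light per OD600 at one fixed time. If HAI-1 shows up mainly as a boost, add 0.25 µM AI-2 throughout, dilute the samples serially with seawater content matched, and judge the charcoal by loss of that boost.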